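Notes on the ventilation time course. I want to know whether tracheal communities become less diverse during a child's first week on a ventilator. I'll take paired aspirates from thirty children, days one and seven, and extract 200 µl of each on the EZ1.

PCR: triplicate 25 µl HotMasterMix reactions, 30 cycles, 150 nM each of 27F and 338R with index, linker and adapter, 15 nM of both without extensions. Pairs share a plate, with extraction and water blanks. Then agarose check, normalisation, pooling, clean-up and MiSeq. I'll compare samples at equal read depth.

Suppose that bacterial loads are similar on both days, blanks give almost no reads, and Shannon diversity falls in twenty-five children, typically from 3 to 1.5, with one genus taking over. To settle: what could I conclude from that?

The first consideration is whether the PCR could manufacture the fall. The short primers might favour some taxa, since they can prime more readily than the long versions in early cycles. However, they carry the same targeting sequences, so they have essentially the same matches and mismatches, and they are present at a tenth of the concentration. Their products also need copying by the extended primers before they can be sequenced. Any remaining preference applies to both days. A Shannon drop from 3 to 1.5, using natural logarithms, means going from about twenty effective taxa to four or five. Producing that would take a strong bias acting selectively on day seven, and nothing in this shared protocol supplies one.

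A second possibility is that sparse day-one samples look diverse because reagent contaminants make up much of their DNA. That can be a large effect in airway aspirates, but it predicts lower loads on day one and appreciable reads in the blanks. Neither is seen. Sharing plates and comparing at equal depth also remove the obvious batch and sampling explanations.

The remaining risk lies in attributing the change. Antibiotics, the underlying illness and colonisation of the tube all accompany a week of ventilation, and any could produce a shift this large. They would be explanations of a real decline, however, and would not undermine the observation.

The supported conclusion is that tracheal aspirate communities became markedly less diverse between days one and seven in most of these children, with one genus becoming dominant. Twenty-five of thirty is far beyond a chance split. With total load similar, the dominant genus probably increased in absolute abundance while others collectively declined. The finding applies to children still ventilated at day seven, and does not by itself show that ventilation caused the change or that the dominant genus was causing infection.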